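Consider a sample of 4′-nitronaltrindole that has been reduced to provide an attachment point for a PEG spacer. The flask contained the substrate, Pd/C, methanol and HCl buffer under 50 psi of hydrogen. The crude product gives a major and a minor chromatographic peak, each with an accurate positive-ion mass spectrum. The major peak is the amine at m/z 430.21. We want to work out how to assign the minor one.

Each mass shift records atoms gained or lost, so begin with what the flask can supply. Hydrogen converts the precursor (460.19) through the hydroxylamine (446.21) to the amine, and over-reduction adds two hydrogens (432.23).

Stopping there treats HCl as a spectator. Yet its chlorine can replace a hydrogen, probably on the electron-rich phenol ring, even during hydrogenation. The shift is 34.969 − 1.008 = 33.961, which predicts 464.17.

Natural chlorine contains about three atoms of chlorine-35 for each of chlorine-37. A coeluting ion must therefore appear at 466.17, about one-third as intense. In negative mode, unmodified amine (429) plus chloride (35 or 37) also gives 464/466, so the test belongs in positive mode.

It follows that a minor peak carrying this positive-ion pair should be assigned as chlorinated amine and removed before coupling. Mass cannot locate the chlorine, and the precedent is too slight to predict whether this isomer forms any. If it does, remove the source by hydrogenating the free base with acetic acid instead.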